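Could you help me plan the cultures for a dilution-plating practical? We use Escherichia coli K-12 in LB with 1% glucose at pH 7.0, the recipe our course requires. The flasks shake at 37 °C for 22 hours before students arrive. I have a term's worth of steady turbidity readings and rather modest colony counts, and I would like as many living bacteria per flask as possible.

Test starting pH values of 7.0, 8.0, 8.5 and 9.0, and adopt whichever leaves the most colony formers at 22 hours. E. coli turns excess glucose into acid, so neutral broth can support quick growth yet poor survival afterward. A more alkaline start may soften that fall, although the benefit needs confirming in your strain.

Add NaOH after autoclaving, filter the media, and give each flask the same inoculum. Record final pH and plate at class time on three separate days. Turbidity cannot pick the winner, because dead bacteria also scatter light.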